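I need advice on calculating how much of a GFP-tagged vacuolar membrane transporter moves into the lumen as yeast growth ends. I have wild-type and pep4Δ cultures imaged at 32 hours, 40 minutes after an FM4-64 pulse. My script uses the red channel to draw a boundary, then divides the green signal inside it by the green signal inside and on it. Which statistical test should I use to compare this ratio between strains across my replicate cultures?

Repeat the staining before testing anything, because your ratio depends on a boundary that the dye has probably not reached. Forty minutes suits log-phase cells. By early stationary phase, plan on approximately 3 hours for wild type, and expect many pep4Δ cells to be unfinished even then. If the script traces the plasma membrane, GFP on the vacuolar rim will count as internalized, especially in the mutant.

Give each strain a 5-minute pulse at 2 µM and compare chases of 3, 4 and 5 hours. Keep cells in their own filtered spent medium at every step, since fresh medium can inhibit the internalization you are measuring. Choose, strain by strain, the briefest chase whose outlines match vacuoles in transmitted light. This check matters because the delay is only qualitatively documented and extra time may not cure it.

Turnover continues while you wait, so stagger labelling to finish at 32 hours, adding wild type at the mutant's chase. Draw boundaries from transmitted light where necessary and report how often labelling was incomplete. Then average the ratios within each culture and compare those averages with Welch's t-test.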